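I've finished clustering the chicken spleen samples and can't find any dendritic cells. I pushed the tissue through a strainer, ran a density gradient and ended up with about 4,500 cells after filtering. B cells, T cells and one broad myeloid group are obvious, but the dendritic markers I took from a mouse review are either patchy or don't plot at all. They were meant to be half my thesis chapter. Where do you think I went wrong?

My best bet is that you have some dendritic cells inside that broad myeloid group. At around 1% of 4,500 cells you'd have only 45, which can easily fail to separate in a global clustering, and many mouse markers transfer poorly to chicken.

Subset the myeloid cells, recalculate variable genes and PCA, and recluster with about 15 to 20 PCs at resolutions from 0.5 to 1.5. Look for FLT3 and XCR1 together, supported by CADM1, IRF8 and high MHC class II (BLB1 and BLB2), which identify the best characterised chicken conventional dendritic cells. Macrophages should have more CSF1R, MAFB, C1QB and MRC1L-B (often listed as MMR1L4). Even 20 to 30 cells are persuasive if they share the programme and come from several birds. Plot FLT3 across the whole dataset too, in case some landed elsewhere.

Markers that won't plot usually aren't in your object under that name. Search the unfiltered feature list using chicken Ensembl or NCBI identifiers, since a gene may be unnamed, filtered out or have no chicken orthologue. Patchy expression is normal for weakly expressed genes, so judge the panel together.

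If no such cells turn up, the preparation is the next suspect. Straining releases lymphocytes readily but leaves many dendritic cells attached to the stroma. Next time, mince the spleen and digest with about 1 mg/mL collagenase D and 0.1 mg/mL DNase I for 30 minutes at 37°C, then add EDTA to break up clumps before the gradient. Before collecting more birds, check that your upper count cutoff didn't remove these relatively RNA-rich cells.

For half a chapter, you'll probably want an enriched run anyway. Deplete Bu-1 and CD3 positive cells, or sort with chicken FLT3 or XCR1 reagents, which have been developed at the Roslin Institute. Pilot it by flow cytometry, then aim for several hundred dendritic cells from each of at least three birds. Your current data will still serve as the spleen overview.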